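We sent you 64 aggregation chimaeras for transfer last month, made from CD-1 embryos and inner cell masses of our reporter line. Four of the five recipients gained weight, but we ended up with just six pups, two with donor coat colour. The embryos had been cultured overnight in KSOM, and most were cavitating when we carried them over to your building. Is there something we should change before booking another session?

Yes, 9% is low, as 25 to 40% is realistic. Four apparent pregnancies suggest embryo loss rather than recipient failure. In likely order:

- Handling or transport stressed the embryos. KSOM turns alkaline in air, so carry them in M2 at 37°C. Minimise acid Tyrode's exposure and use fresh oil.
- High donor contribution killed fetuses, especially if the reporter is poorly tolerated. Try half an ICM per host, or heterozygous donors.
- If ICMs were late (about E4.5), outward-facing primitive endoderm can replace trophectoderm, so embryos cavitate and implant, then die. Use E3.5 donors, or turn the endoderm towards the host using Pdgfra-H2B-GFP.
- Pups were lost at birth, which is common with small litters. Ask us for delivery checks and foster cover.

If the recipients remain, ask us to count implantation scars, since many would indicate later loss. Next time, include zona-free, unaggregated CD-1 controls in separate 2.5 dpc recipients. If those also fail, we should test culture, transport and transfer before using more donors.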